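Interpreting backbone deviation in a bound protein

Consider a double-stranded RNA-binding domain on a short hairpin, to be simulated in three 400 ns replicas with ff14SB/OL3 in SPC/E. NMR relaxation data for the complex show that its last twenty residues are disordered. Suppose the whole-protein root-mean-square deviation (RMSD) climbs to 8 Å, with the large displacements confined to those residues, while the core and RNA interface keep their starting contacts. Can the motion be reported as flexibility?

A large deviation means that atoms have left their starting positions. Whether it signals damage depends on whether those positions belonged to a native structure.

Damage is a real concern when a folded region loses its contacts. Polarizable O3P water with ff19SB/OL3 does this to some RNA-bound proteins within hundreds of nanoseconds, beginning at long loops and termini, and the result can be mistaken for good sampling. OPC, in microsecond runs, disrupts some intricate RNA folds and the L1 stalk interface. Extra motion in those waters therefore calls for comparison with ff14SB/OL3 in SPC/E.

In the present case, NMR independently shows that the moving residues are disordered. The tail has no native fold to lose, and its starting coordinates are just one of many possible arrangements. The core and interface, which do have native structure, retain it. The ordinary interpretation is correct, and the analysis follows the usual steps.

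1. Superimpose every frame on the backbone of the folded core, so that the tail does not distort the fit.
2. Calculate RMSD separately for the core, the tail and the RNA. This shows readers where the 8 Å figure comes from.
3. Calculate each residue's root-mean-square fluctuation in each replica, and mark the segment that NMR identifies as disordered on the plot.
4. Present the fractions of native core and interface contacts over the full 400 ns, documenting that the ordered parts hold.
5. Describe the tail with distributions, such as that of its end-to-end distance, and show the variation among replicas. A single average structure says little about a disordered segment.

There is no reason to change the water, restrain the tail or discard frames. Report a stably bound domain with a flexible C-terminal tail, in agreement with the NMR data.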